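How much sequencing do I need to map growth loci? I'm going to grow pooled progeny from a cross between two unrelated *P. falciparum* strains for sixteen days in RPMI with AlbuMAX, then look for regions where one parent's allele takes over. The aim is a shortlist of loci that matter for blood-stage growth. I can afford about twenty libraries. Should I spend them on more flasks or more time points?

Spend half of them on a human serum arm. Natural variants can affect fitness differently in serum and AlbuMAX, so a locus under strong selection in one may give a flat trace in the other. Extra AlbuMAX libraries won't tell you what happens in serum. Switching entirely doesn't solve it either, since some differences show up only in AlbuMAX.

Divide one starting pool between 0.5% AlbuMAX II and 10% non-heat-inactivated O+ serum, with two flasks apiece. Hold the base medium, red cells and supplement lots constant. Sampling at cycles 0, 2, 4, 6 and 8 uses exactly twenty libraries.

At each marker, let p be the frequency of one parent's allele. Fit ln[p/(1−p)] against the number of 48-hour cycles for each flask, and take the negative slope as that allele's cost. Plot the costs along the genome for each medium, then plot their difference with its error.

Draw your shortlist from both maps, noting whether each locus acts in serum, in AlbuMAX or in both.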